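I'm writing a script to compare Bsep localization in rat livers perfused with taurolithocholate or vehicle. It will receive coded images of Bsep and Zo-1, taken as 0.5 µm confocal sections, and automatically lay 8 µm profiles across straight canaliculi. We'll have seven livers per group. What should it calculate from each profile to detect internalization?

Observer bias would normally come up first, but coded images and automatic placement deal with that. What remains is that your profiles cross a space only patchily filled with the thing you want to measure. Sample such a space finely enough, and you partly measure the patchiness.

Between the junctions, your section can meet microvilli or fluid-filled lumen, so low Bsep there is ambiguous. This is probably what blunts center ratios and inside fractions, and either could lead you to underrate the bile acid's effect.

Have the script skip that central stretch and anchor its windows on the Zo-1 peaks. It should retain profiles whose peaks are 0.8–2.5 µm apart and within 15% in height, with a valley below 20% of the lower one. Only a few percent may pass. Rank these equally on symmetry and valley depth, and keep 20–30 per image. For each, output Bsep in the two 0.5 µm junction windows divided by Bsep in the cytoplasmic windows, meaning the next 0.5 µm outward and a deeper 1 µm on both sides.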